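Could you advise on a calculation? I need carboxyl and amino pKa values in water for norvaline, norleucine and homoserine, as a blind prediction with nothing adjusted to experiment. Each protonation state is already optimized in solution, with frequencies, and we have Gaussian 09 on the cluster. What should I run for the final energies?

Anions and zwitterions spill electron density beyond their cavities, and solvent models handle this differently. IEF-PCM with UAKS tends to overshoot pKa, so use explicitly compensated D-PCM. Run `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `Radii=UAKS`, `Alpha=1.2`, `Surface=SES` and `ICOMP=4`. Dropping that last keyword forfeits the gain of roughly half a unit to one unit. Resist enlarging the basis. Treat water and hydronium identically, add thermal corrections, and convert proton transfer to water using pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). Validation is narrow, so include alanine as a check.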